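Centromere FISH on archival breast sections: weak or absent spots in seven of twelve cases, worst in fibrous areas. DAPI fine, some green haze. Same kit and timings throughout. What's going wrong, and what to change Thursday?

Underdigestion is the best bet. Collagen-rich or heavily fixed tissue needs more pretreatment, and leftover protein both blocks probes and gives green haze while DAPI looks fine.

On Thursday, run serial sections from two failed cases at your usual protease time, 1.5 times and twice that, alongside a good case under standard conditions. Use fresh enzyme and check the pretreatment bath temperature with the slides in. Before adding probe, check with DAPI and the green filter, and digest further if nuclei still look veiled.

- If haze clears and spots appear, use the shortest successful time for the remaining cases. Hollow or ragged nuclei mean you've gone too far.
- If haze persists, suspect heavy crosslinking and extend the heat pretreatment by 10 to 15 minutes.
- If the good case also fails, check the probe, denaturation temperature and stringent wash.
- If nuclei are clean but blank only in the failed cases, suspect DNA damage from delayed or acidic fixation, or long slide storage. Cut fresh 4 µm sections or try another block.

Collagen will retain some green autofluorescence, so an orange-labelled probe helps in stubborn cases.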